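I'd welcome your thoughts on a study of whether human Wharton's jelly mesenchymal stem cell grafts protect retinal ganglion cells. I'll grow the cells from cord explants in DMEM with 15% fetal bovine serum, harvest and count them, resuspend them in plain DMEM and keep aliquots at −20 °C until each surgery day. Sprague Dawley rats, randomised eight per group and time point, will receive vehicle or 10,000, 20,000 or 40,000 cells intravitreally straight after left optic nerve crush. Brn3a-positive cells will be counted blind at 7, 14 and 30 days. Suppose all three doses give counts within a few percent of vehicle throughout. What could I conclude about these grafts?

You could conclude almost nothing about living grafts, because the cells would nearly all be dead before injection. The result would show only that this freeze-killed preparation gave no detectable protection.

Plain DMEM freezes at −20 °C and contains no cryoprotectant. As ice forms, the cells are trapped in increasingly concentrated salt solution, and the temperature is too warm to halt the damage during storage. After thawing, you would have mostly ruptured cells and debris. Because you count before freezing, the nominal doses would hide this loss, and a fourfold dose range cannot make up for it.

Protection by these grafts is expected to depend largely on cells secreting trophic and immunomodulatory factors over days to weeks. A single dose of their released contents does not test that. Randomisation and blind Brn3a counting make the comparison reliable, but flat counts at every dose and time could occur whether or not living cells work.

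Harvest fresh cells on each surgery day, wash out the serum, and keep them cool for no more than a few hours. Alternatively, freeze them slowly in 10% DMSO, store them in liquid nitrogen and let them recover in culture before use. Dose by viable count, and check that cells passed through the injection needle remain roughly 85–90% viable or better at the start and end of each session.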